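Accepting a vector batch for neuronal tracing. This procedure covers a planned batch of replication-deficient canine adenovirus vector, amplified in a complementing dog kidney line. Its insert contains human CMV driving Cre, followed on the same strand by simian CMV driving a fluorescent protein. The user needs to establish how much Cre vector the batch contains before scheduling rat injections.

1. Extract DNA from purified virus at the passage to be injected. In ChAd63 grown in HEK293 cells, this promoter pair can lose nearly all the intervening gene within three passages. That makes Cre loss a risk to check in the canine vector.

2. Digest the viral DNA and parental plasmid with enzymes that release Cre, and compare neighbouring lanes. A depleted Cre fragment with extra bands reveals rearrangement. Matching lanes exclude major loss, but can hide a small deleted population.

3. Quantify Cre and backbone by digital PCR, since neither fluorescence nor total particles measures Cre. Calculate retention as (Cre/backbone in virus)/(Cre/backbone in plasmid), and multiply the genome titre by it.

4. Sequence any deletion junction to guide rebuilding. A hybrid promoter confirms that the promoters recombined. Breakpoints elsewhere mean that replacing one may not help.

5. Replace a rearranged batch. Titrate two separate vectors if co-delivery is optional. Otherwise, first try CMV with the unrelated EF1α promoter and different polyadenylation signals. Book injections once the replacement passes these checks.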